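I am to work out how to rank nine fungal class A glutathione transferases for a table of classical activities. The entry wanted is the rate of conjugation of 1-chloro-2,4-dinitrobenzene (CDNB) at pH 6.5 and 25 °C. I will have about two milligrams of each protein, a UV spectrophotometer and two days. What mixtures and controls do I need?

Nine proteins in a common mixture makes me pause, since a common mixture can hide whichever members work best in a different one. With 4-methylumbelliferyl acetate, this family does just that. Glutathione stimulates some isoforms and makes others undetectable, so the two conditions are scored separately, and the slow glutathione-free cleavage serves to report ligand binding.

But that requires a reaction that can proceed without glutathione. Mine is a conjugation, and glutathione forms part of the product. Leaving it out cannot uncover any hidden conjugating activity.

So I will use the ordinary assay, with 1 mM CDNB and 1 mM glutathione, following absorbance at 340 nm. I will subtract the enzyme-free rate, treat glutathione-free cuvettes as negative controls, and rank the isoforms by initial rate per milligram.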